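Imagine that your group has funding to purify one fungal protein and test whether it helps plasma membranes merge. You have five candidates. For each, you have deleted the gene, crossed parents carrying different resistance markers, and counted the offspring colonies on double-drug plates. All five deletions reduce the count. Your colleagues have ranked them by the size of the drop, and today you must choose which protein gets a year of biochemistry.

That ranking could buy you a year with a nuclear envelope protein. Colony yield is cell fusion multiplied by outgrowth, and either can fall. Take KAR5 in *Cryptococcus deneoformans*. Nuclei there often join soon after the cells do, and removing this gene from a single parent costs roughly two thirds to three quarters of the colonies. The mutant's cells merge perfectly well, and the species' capacity for dikaryotic growth does not save the count.

So rank again. Set up control, one-mutant and two-mutant crosses with one partner fluorescent. After a day, examine about 100 conjugating pairs in each, and calculate the fraction sharing fluorescence relative to the control. Call it F. Spend your money on a candidate with low F, the behavior expected when both parents lack PRM1.

For the others, calculate R, the double-resistant frequency relative to the control. Given similar pairing, R/F approximates relative outgrowth. It only implies a later loss, so inspect nuclei and track individual products before assigning those genes a function.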